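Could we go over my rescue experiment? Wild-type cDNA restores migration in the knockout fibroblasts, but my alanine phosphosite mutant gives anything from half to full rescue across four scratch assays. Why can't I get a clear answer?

My best bet is that the mutant rescues most of the defect, and any remaining difference is smaller than the noise in your assay. Four scratch assays can readily separate knockout from rescue, but rarely 75% rescue from 100%, particularly when you divide by a control difference that also varies each day.

Check expression first. If you transfect afresh each time, the mutant's dose and the fraction of positive cells will vary, and overexpression can hide a partial defect. Blot any saved lysates to see whether the best rescues had the most protein. The fix is stable pools, sorted to match each other and the endogenous level.

Next comes the scratch itself, since closure depends on confluence, wound width and proliferation. Plot the raw closure rates by day. If the controls wander too, the assay is the main problem. Seed equal numbers into culture inserts on a consistent coating, such as 10 µg/ml fibronectin, and use 0.5 to 1% serum to limit division. Image the same fields hourly for 12 to 18 hours and measure edge speed over the linear phase.

The site may also matter only when its kinase is active, which varies with serum and density. If you know the stimulus, starve overnight and add a fixed dose.

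For the next round, put parental cells, empty vector, wild type and mutant on every plate in triplicate, analyse blind, and compare mutant with wild type within each day. Fix the number of independent experiments beforehand from your observed scatter, expecting six or more. If it stays ambiguous, track about 50 sparse cells per line per experiment for speed and persistence. Full rescue at endogenous expression would mean the site is dispensable under these conditions.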